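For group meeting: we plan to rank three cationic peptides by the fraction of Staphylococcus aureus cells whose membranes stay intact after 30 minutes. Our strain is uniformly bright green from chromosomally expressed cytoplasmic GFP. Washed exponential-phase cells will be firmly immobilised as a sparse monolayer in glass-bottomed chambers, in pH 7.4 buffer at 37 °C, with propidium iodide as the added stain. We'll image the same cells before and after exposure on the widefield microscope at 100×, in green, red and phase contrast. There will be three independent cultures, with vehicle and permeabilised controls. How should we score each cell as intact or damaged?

We have two colours available, so we should be clear about what each reports. In the familiar live/dead kit, green comes from a nucleic acid dye that propidium displaces and quenches, so damaged cells switch colour. Our green is a 27 kDa protein, which can stay behind a membrane leaky enough to admit propidium. A cell that is both green and red is therefore perfectly interpretable as damaged, and remaining green cannot by itself establish integrity.

Could such bright GFP bleed through and make intact cells look red? With ordinary filters that contribution should be small, and we already have each cell's starting image and the vehicle chambers to show it. We might also worry that lysed cells will vanish from the count, flattering the strongest peptide. However, ours are firmly attached, sparse and identified beforehand, so phase contrast lets us account for ghosts and keep them in the denominator.

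The peptides' charge deserves a thought, because they could compete with propidium for nucleic acids. To hide damage, though, they would have to suppress nearly all of a large fluorescence increase, and cells flooded with that much peptide may well lose GFP or phase density too. Scoring against the intact baseline, without demanding full control brightness, handles partial dimming. Lesions that pass only small ions will go unseen, but that simply defines what we mean by intact, and we are making no claim about depolarisation or survival.

None of this gives us a reason to change the experiment. We will score a cell as damaged if its red signal at 30 minutes exceeds a single threshold set just above the vehicle population's unstained range, with the permeabilised control confirming separation, or if it has plainly emptied or lysed. Cells that exclude propidium and keep their contents are intact. We will rank the peptides by the fraction of initially intact cells remaining so, calculated per culture, and we can be quite confident in that readout.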